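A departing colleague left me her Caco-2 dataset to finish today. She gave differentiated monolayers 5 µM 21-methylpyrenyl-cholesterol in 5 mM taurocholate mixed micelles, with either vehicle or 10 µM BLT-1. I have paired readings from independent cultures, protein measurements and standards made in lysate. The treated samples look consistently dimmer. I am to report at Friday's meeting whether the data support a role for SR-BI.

Before calculating anything, I want to know whether this assay could see the receptor. Trouble arises when micelle-fed Caco-2 cells are given 22-NBD-cholesterol, whose signal can sit at vehicle level despite SR-BI inhibition. No amount of repetition rescues that. But she used the pyrene analogue and delivered it in micelles. That tracer depends on its carrier, and I'd expect BLT-1 to remove well over half its uptake. The ordinary analysis will do.

I'll convert fluorescence to amounts with her standards, divide by protein and calculate the treated-to-vehicle ratio for each culture. Then I'll average the log ratios and transform the mean and its 95% confidence limits back. An interval below one supports SR-BI involvement, with the usual caution about relying on one inhibitor.

Experience with these probes varies by lab, so I'll check the size of the drop in her numbers. I see no reason to add NBD wells. They would need their own validation as passive controls, given that NBD uptake can respond to high ezetimibe doses in Caco-2 cells and to SR-BI deletion in mouse macrophages.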